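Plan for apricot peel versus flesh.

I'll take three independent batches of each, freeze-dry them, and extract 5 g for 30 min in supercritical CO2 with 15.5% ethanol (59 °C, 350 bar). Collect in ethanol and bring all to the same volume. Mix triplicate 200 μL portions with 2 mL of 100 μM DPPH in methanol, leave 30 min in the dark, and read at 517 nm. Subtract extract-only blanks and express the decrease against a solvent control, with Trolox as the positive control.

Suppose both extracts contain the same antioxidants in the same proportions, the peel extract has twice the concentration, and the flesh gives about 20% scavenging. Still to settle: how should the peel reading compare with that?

Let's start with what DPPH works best on: clear, nearly colourless solutions of antioxidants that react promptly in alcohol. It relies on the radical being in excess and on absorbance at 517 nm tracking how much remains. We need to see whether an apricot extract meets those conditions.

First, we have colour and clarity. Supercritical CO2 with ethanol extracts carotenoids and some wax, especially from peel. Carotenoid absorption tails towards 517 nm, and wax can turn hazy in methanol. However, we dilute the extract elevenfold and subtract its own blank, so only a difference between blank and reaction tube matters. Our DPPH is about 91 μM after mixing, giving an absorbance of roughly 1 in a 1 cm cell, so 20% scavenging is a drop of about 0.2. Pigment bleaching or uneven haze would need to contribute around 0.1 to seriously distort the comparison. That is unlikely in visibly clear mixtures, and with identical antioxidant proportions, any pigment bleaching should roughly scale with dose too.

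Next, we could run short of radical or stop before the reaction finishes. The flesh consumes about 18 μM DPPH, so twice that is about 36 μM, leaving well over half. Some fruit antioxidants will still be reacting at 30 minutes, and they will run a little slower in the peel tube as DPPH is depleted. This bends the response slightly, but we are far from the plateau, and both extracts have the same mixture of fast and slow components.

We should therefore expect the peel to give close to twice the scavenging, roughly 35–40% against 20% for flesh. With a solvent control of 1.0, that means blank-corrected absorbances of about 0.60–0.65 for peel and 0.80 for flesh. Peel extract diluted twofold should read the same as the flesh.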